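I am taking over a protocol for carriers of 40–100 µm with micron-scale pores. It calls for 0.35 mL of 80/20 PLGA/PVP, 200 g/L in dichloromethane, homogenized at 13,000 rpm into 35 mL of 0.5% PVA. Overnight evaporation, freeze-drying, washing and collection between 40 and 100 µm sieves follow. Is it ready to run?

Fast mixing might make undersized particles, but the sieves will exclude those.

What holds my attention is that solvent removal is pushed hard, with no milder setting for comparison. Processes often pass a peak, after which more drive costs product. Extracting blood spots overnight rather than for an hour can, inexplicably, lose the malaria parasite DNA being sought.

Here the bath can absorb nearly all the solvent, since the oil is 1% and saturation is roughly 1–1.5%. I would get correctly sized carriers with submicron pores, perhaps because PVP is immobilized too early.

So it isn't ready. This blend's micron-scale pores appear at 2–2.5% oil, above saturation, and shrink or vanish from 3%. I will raise the oil to 0.7 mL, stay under about 0.87 mL, leave everything else alone, and confirm pore size by SEM.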